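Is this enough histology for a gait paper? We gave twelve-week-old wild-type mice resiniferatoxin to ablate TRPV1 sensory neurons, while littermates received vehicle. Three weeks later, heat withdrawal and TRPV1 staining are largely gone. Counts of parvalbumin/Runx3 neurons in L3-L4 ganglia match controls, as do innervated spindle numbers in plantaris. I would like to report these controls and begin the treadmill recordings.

The detail that matters is that you treated wild-type adults with a drug acting on the TRPV1 channel itself. A neuron has to carry the channel at the time of dosing to be targeted, so your usual controls are appropriate.

Leg and lumbar samples become misleading when ablation follows a cell's developmental history. Some proprioceptors serving back muscles express Trpv1 in the embryo, and constitutive Trpv1-Cre can permanently activate an inherited ablation allele in them. Those experiments call for thoracic ganglia, back muscle and median motor column counts. Your mice have no such genetic record, and expression that ended long before treatment gives the drug nothing to act on.

Go ahead with the treadmill. Report double-positive neurons per ganglion and absolute numbers of innervated plantaris spindles, treating each mouse as one replicate and giving a confidence interval for the difference from vehicle. Show the loss of TRPV1 staining and heat withdrawal alongside them, and state the age at dosing and the tissues sampled. This design gives you no particular reason to add trunk dissections.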